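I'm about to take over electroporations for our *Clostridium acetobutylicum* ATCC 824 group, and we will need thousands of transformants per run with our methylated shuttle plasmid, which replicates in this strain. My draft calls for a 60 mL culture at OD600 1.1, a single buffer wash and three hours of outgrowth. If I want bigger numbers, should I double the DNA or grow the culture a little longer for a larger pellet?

I would start with a larger, younger culture, as part of a set of changes that can lift yield roughly three thousand times above your draft method. Doubling the DNA is a small adjustment by comparison.

Grow 320 mL and collect it at OD600 0.2–0.25. Wash the cells two times in ice-cold anaerobic buffer containing 270 mM sucrose and 5 mM each of Na₂HPO₄ and NaH₂PO₄, pH 7.4. Resuspend in about 1.6 mL and add DMSO to 10% (w/v). Electroporate 590 µL with at least 10 µg of plasmid (2.0 kV, 25 µF, infinite resistance), then give the cells a minimum of four hours in 10 mL of anaerobic 2×YTG at 37°C. Treat this as a package, because the early harvest hasn't been shown to be enough by itself.

Experience with it varies among labs, so run your draft in parallel from the same tube of DNA. Plate dilutions and work out colonies ÷ (µg of DNA × fraction plated). Keep the draft unless the package clearly beats it. If it does, and does so again with new cells, write it into the group's protocol.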